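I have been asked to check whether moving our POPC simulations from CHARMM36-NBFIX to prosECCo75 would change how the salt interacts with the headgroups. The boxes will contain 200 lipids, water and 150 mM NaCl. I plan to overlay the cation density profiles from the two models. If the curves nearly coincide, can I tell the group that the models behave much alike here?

When would that overlay mislead me? It does with calcium on POPC, where these models produce similar profiles although NBFIX binds far fewer ions. For calcium I would need to count direct contacts with lipid oxygens.

My only cation, though, is sodium. The headgroup order parameter response, which exposes the disagreement over calcium, differs little between the models for Na⁺ on POPC. It tells the same story as the profiles. I will make the overlay as planned and, if the curves agree, report similar behaviour.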